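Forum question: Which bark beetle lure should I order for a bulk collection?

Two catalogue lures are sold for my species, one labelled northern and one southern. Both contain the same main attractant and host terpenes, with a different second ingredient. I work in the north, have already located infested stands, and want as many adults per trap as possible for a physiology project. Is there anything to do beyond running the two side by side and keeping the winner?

Best answer: Yes, because that comparison cannot tell you whether the ingredient they share belongs in your bait. Populations of one species can emit different blends, and a regional label does not guarantee a match. For spruce beetle in New Brunswick, for instance, the better choice omits the classic attractant, frontalin, and combines MCOL and seudenol with spruce terpenes.

Look up or measure what your beetles release, and make candidates from that profile. Include a pair that differ only in the presence of the famous attractant. Run these beside both catalogue products, with the same host terpenes throughout. Ten randomized complete blocks, with 15 m or more between traps, is a reasonable layout.

Add up counts per trap by species and sex. A missing sample means removing that date from its entire block. Use Poisson regression with lure fixed and block random, examine overdispersion, test lure by likelihood ratio, and compare pairs with Tukey adjustment.

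A severalfold improvement is possible, but it is unproven for your species. Before scaling up, inspect the winning catch for lookalikes, predators and a skewed sex ratio.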